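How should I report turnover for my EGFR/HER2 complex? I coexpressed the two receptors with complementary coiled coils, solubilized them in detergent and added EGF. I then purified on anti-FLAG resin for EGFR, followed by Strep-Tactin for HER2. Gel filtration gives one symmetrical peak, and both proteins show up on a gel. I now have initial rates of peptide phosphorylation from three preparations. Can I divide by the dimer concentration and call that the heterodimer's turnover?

Dividing by total dimer is the usual approach, but it assumes that every dimer contains HER2. EGF drives EGFR to pair much more strongly with itself, and even your purification can leave about half the dimers as EGFR homodimers. They coelute with the heterodimer, and the mixture still gives both bands. The evidence for that proportion is thin, so determine your own.

1. Gauge the competition. Put different fluorescent tags on the receptors and run fluorescence-detection gel filtration with and without EGF and the coils. Be suspicious if homodimers form readily while heterodimers need the tether.

2. Most importantly, measure the EGFR:HER2 molar ratio, R, in the pool you assayed, using calibrated fluorescence or quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is f = 2/(R + 1), so R = 3 means half. Check whether R drifts across the peak.

3. Cross-check by cryo-EM, allowing for both species and counting before you discard classes. Heterodimer ectodomains may tilt relative to the micelle while homodimers stand upright. Counts only approximate abundance.

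4. Replace EGFR's dimerization arm (precursor residues 266–281) with a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation. Replacing HER2's arm (270–285) impairs both readouts, giving a negative control. Neither variant is validated for purification or turnover assays, so remeasure R.

5. Assay EGFR homodimers under matched conditions to get k_AA. With your observed turnover per dimer, k_obs, calculate k_AB = [k_obs − (1 − f) × k_AA]/f and propagate the uncertainty in f. This mass balance assumes independent contributions and is untested for this pair, so compare it with the EGFR arm variant preparation.

Your present number is not even a lower bound, since at f = 0.5 the truth could lie anywhere from zero to twice that value. For now, report the preparation's activity with the homodimer contribution undetermined. Even the corrected rate will describe only tethered receptors in detergent.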